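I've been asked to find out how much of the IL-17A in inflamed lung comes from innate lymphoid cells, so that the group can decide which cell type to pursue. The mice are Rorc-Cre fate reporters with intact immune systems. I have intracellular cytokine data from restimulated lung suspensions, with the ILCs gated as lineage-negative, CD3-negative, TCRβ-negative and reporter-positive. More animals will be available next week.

A quick calculation could credit ILCs with cytokine made by T cells. Those carry the reporter too, and cells that have downregulated CD3 and TCRβ could fill half my gate or more. They keep CD5, so next week I'll stain it in a separate channel, set the cutoff with a fluorescence-minus-one control and the sample's T cells, and measure IL-17A in the CD5-negative cells. Rescaling the old totals won't work, because the two populations may produce different amounts. I'll label the existing results by their markers and flag possible T cell contamination.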